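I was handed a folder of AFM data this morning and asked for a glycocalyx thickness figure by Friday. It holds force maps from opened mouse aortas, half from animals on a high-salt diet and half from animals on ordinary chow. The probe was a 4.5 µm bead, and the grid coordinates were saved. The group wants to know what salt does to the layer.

I could just average the brush fits, but these aortas will have naked stretches. Their stiffening under load gets fitted as a short brush with a high modulus, so more naked area would masquerade as thinning. I need labels first. I'll run a two-Gaussian mixture on log deep modulus and log length, then look for distinct clouds and contiguous patches. Only the long, soft cloud gets to contribute lengths. Friday's figure needs two panels, then, with one showing each mouse's covered fraction and the other showing its geometric mean length where covered.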